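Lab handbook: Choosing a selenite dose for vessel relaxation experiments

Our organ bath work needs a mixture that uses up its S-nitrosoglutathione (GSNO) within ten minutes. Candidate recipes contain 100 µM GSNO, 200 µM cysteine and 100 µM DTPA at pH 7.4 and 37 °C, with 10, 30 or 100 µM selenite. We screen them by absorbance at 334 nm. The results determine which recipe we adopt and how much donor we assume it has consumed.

A choice based on final absorbance could reject recipes that work and understate donor consumption by about half. At these doses GSNO can be gone in five or six minutes or less, after which secondary products raise the signal to a convincing plateau. A faster recipe may even look weaker.

1. Scan GSNO alone, add selenite, and then add cysteine. The first scan supplies A_start, which should be about 0.09 in a 1 cm cuvette.
2. Collect 250–600 nm spectra at 30-second intervals for 30 minutes, because sparse sampling can miss the dip.
3. Plot A = A334 − A500 and take its lowest point. This step matters most, since the subtraction leaves product absorbance in later readings.
4. Calculate (A_start − A_min)/A_start and record the time. Multiply by 100 µM to estimate donor consumed. Any rebound makes this a lower bound, because product formation may overlap GSNO loss.
5. Examine the spectra. Loss of the 334 nm band supports completion, and an increase in raw A480 exposes secondary products. Their identity is unconfirmed, although colloidal selenium is plausible.
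6. Fit the falling portion alone to A(t) = c + a·exp(−bt). Rank recipes by half-time, ln(2)/b, since all may reach completion.
7. Add candidates with 0.5–3 µM selenite. These act more slowly but can consume most or all of the GSNO with less interference.
8. Run a control without selenite, which should lose little GSNO, and another without GSNO to reveal product absorbance. Do not simply subtract the latter, because GSNO may change which products form.
9. Confirm release by Griess assay. Nitrite recovery may be only about 70%, so a shortfall does not establish that donor remains.
10. Adopt the lowest dose that removes the band within ten minutes. Repeat the screen if the thiol or medium changes, because these timings apply to cysteine in buffer.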